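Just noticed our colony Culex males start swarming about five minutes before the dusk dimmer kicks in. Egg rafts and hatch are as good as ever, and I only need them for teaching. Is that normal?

Yes, that's normal. Male Culex swarming is timed by their circadian clock as well as by falling light, so a colony on a regular schedule often becomes active a little ahead of dusk. Five minutes of anticipation is unremarkable, and your usual egg rafts and hatch show that they are mating successfully. You can leave the lighting and rearing routine as they are.

Since they're for teaching, the timing makes a handy demonstration:

- Have students settled about fifteen minutes before dimming, so they can watch the change from resting to swarming. Keep phone screens dark and avoid breathing on the cage, since both can alter activity.
- Ask them to count flying males once a minute, before and during dusk. The rise before the light changes is a good way into discussing biological clocks.
- Show them the males' bushy antennae beforehand, then have them look for pairs forming in flight. Males use those antennae to detect the female's flight tone.

If dusk falls at an awkward time for a class, shift the whole light cycle while keeping the day length the same, and allow about a week for the colony to adjust. A cage with plenty of males around three to seven days old usually gives a good display.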